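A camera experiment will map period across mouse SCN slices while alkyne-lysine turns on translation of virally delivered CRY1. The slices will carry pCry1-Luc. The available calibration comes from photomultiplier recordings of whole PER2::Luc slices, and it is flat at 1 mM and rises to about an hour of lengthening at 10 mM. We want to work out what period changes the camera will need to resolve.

Copying the calibration would predict too little lengthening and wrongly label 1 mM inactive. To see why, write the time of peak k as

t(k) = t(0) + kT,

where T is the period. A fixed reporting delay adds equally to every peak and cancels between peaks, so it cannot change T.

A reporter can, however, change the oscillator itself. PER2::Luc replaces CRY1's partner PER2 with a fusion protein, while pCry1-Luc leaves it intact. Lengthening L therefore needs a term for the line:

L(pCry1-Luc) = L(PER2::Luc) + g.

The algebra cannot supply g, but a working value for 1–10 mM is 0.7–1 h. Thus zero becomes nearly an hour, and one hour becomes nearly two. Multiplying by two would approximate the top dose but miss the bottom one entirely.

Design the imaging to resolve a discounted effect of about 0.6 h at 1 mM. The value of g rests on little evidence, may be smaller under imaging, and has not been traced to the fusion. Estimate it by imaging both lines with one virus batch.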